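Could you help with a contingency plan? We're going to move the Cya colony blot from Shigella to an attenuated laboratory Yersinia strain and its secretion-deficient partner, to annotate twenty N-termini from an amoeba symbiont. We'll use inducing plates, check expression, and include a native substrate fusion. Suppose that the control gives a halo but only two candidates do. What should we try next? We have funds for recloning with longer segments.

Before you rebuild anything, notice that all eighteen failures would rest on a single way of looking. A working control shows that the format can reveal that particular protein, and leaves open whether it reveals every other. Changing the samples at that stage risks repairing things that were never broken.

In Shigella, expressed fusions with no halo often turn out to be secreted in liquid culture. The discrepancy is unexplained, so I can only suspect it in Yersinia. If it does carry over, you would undercount your signals and spend the money replacing good constructs.

To find out, test all eighteen unchanged in liquid, in both strains, under your usual inducing conditions. Separate cells from medium, and immunoblot both for Cya, starting with the supernatant concentrated about 25-fold relative to the pellet. For every construct, confirm that a cytosolic protein stays with the cells and that the competent strain exports a native substrate.

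Use unsaturated bands, correct for the culture volume in each lane, and compare with known secreted and non-secreted fusions. A missed signal should show as a clear share of the protein released by the competent strain alone. Don't accept a trace from a heavily expressed fusion, and save recloning for candidates that remain negative by this standard.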